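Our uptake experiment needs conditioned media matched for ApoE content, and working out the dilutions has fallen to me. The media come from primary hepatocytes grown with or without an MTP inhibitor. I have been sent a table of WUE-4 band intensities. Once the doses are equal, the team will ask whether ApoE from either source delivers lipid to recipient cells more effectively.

These intensities arise from antibody binding, which depends on both the quantity of ApoE and its sialylation. Sialylated molecules give less WUE-4 signal even after SDS-PAGE, and MTP inhibition can make them more common. If I match the raw numbers, I may add extra ApoE from the inhibited cultures, and we could misread that excess as better delivery.

I need new measurements first. From each medium I will withdraw two identical test portions, adding broad-specificity neuraminidase to one and plain reaction buffer to the other. Both get an hour at 37°C before sample buffer and share a gel. I will accept readings within the linear range once the upper bands have shifted down and more enzyme makes no difference.

With equal volumes loaded, the matching volume of inhibitor medium is the control volume × digested control signal / digested inhibitor signal. The mock lanes will tell me how far off the original dosing would have been. Recipient cells will get undigested medium.

Because evidence for this antibody effect is still slim, I would also verify the match by mass spectrometry of unglycosylated peptides.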